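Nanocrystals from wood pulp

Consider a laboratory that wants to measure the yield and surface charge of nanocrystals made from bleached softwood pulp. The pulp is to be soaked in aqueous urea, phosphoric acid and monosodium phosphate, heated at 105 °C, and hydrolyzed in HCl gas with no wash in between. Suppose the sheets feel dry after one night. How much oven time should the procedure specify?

Specify 72 hours. Heating cures the mixture as well as drying it, and mass loss continues for two days or more. In cotton treated with these reagents, a shortened cure makes the unwashed solid blacken irreversibly almost as soon as it touches HCl gas at room temperature. Three days at 105 °C prevents this. Wood pulp may share the risk, so the cotton schedule is the sensible starting point.

Why should the cotton blacken? The likely culprit is remaining urea or something formed as it decomposes. Alternatively, extra moisture might absorb HCl so rapidly that the heat chars the cellulose. The choice of schedule does not depend on the answer, because the long cure works either way.

Use anhydroglucose units, phosphoric acid, monosodium phosphate and urea at a molar ratio of 1:0.5:0.5:4.7, and vent the oven. Afterward, blend the solid and let it absorb room moisture. For cotton, about 6.5 wt% water in the mixture suits four hours in 1.1 bar HCl. Tolerate light surface browning, and give the pulp all three days.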